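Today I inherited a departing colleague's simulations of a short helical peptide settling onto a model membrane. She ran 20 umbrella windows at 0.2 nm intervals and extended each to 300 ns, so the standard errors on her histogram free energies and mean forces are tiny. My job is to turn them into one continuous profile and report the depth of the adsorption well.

Infer two noise variances alongside the Gaussian process kernel, one for histogram values and one for mean forces. I will add blockdiag(σf²I, σd²I) to the joint kernel covariance and sample σf and σd with the length scale and amplitude, under broad priors on their logarithms. Her tiny errors tempt me, but long runs reduce sampling error without removing kernel mismatch. If I fixed the noise there, the length scale could collapse to chase the leftover residuals, distorting the well. I will keep her errors for comparison and expect my inferred noise to exceed them.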